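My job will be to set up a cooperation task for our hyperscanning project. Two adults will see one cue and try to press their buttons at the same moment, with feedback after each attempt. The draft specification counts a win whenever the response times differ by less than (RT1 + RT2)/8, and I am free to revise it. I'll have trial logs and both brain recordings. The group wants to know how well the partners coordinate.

What could a pair do to win? They could just react as fast as possible. Among adult couples left to choose, I should expect that to be common and to win somewhat over half the time. They could also wait deliberately, which scores higher still and buys a wider margin whether or not the gap shrinks. So I can't hand over win rate as the answer.

I shouldn't call racers uncoordinated, though. Perhaps speeded reactions are just similar, or perhaps the partners settle on speed together and adjust to feedback.

Labs don't all find the same pattern, so my first job is a pilot. I'll put RT distributions and raw gaps next to wins, count the racing pairs, and see how they fare. I'll also match up racers who never played each other and rescore their trials, to estimate how far speed gets them without adjusting to that partner.

If few race, or racing rarely pays, the draft stays and I report how often pairs raced. The same goes if we decide on an exact replication.

If many race and often win, I'll try a penalty, because we want deliberate timing. With RT in seconds from the cue, I set A = (exp(RT) − 1)/2.5 below 1.6 s, and A = RT otherwise. A win then needs |RT1 − RT2| < (A1 + A2)/8, with the gap untransformed. At 0.3 s, the allowance drops from 75 to 35 ms.

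Each trial would open with 5 s of planning and have a 6 s timeout, with premature and missing presses penalized. I'd tell players that going fast makes the task harder, and keep the formula and breakpoint to myself.

I can't promise less racing, better coordination or any change in coherence. The constants aren't established optima, and use with men in dual fMRI doesn't vouch for other groups or instruments. Any revised game gets its own pilot.

Slow pairs keep their generous margins either way. I'll report raw gaps with RTs, and won't count extra wins without smaller gaps as tighter synchrony.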